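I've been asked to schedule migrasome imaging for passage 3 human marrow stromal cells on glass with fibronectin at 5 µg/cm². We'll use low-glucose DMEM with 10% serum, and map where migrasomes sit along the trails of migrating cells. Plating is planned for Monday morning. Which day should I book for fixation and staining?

This coating is picked for one way of making the vesicles, and such a choice can sacrifice yield when another way exists. These cells also form migrasomes by pulling in their edges without travelling. For sheer numbers, poly-L-lysine does better, probably because fibres stick more firmly.

But that only helps if migrasomes from either source will do. My maps need trails, and a stationary cell supplies none. Fibronectin is the appropriate surface for this job.

Waiting won't help, since attached counts on fibronectin decline between one and three days. I'll coat as planned, seed sparsely on Monday, and book Tuesday morning for paraformaldehyde fixation and wheat germ agglutinin staining.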